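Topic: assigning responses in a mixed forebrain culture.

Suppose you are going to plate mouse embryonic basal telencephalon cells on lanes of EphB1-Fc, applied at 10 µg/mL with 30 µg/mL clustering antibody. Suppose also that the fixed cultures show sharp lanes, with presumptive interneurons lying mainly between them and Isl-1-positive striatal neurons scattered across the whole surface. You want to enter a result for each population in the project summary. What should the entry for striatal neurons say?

**Likely cause.** This is the expected pattern for that coating, and it does not justify "unresponsive". The dose repels interneurons without shifting striatal neurons, even though the latter detect it and have less phosphorylated Src on the lanes. On a heavier coating, most of them lie on the lanes.

**Fix.**

1. Repeat your current condition beside 50 µg/mL EphB1-Fc preclustered with 80 µg/mL fluorescent anti-human IgG. Increase both components, as it is unknown how much each contributes. This combination works, but the threshold has not been defined.
2. Include two Fc-only surfaces, each matching one coating in molarity and antibody.
3. Apply the mixes for 30 minutes at 37°C and cover with laminin and poly-L-lysine. Plate day 14 embryonic cells at 750 cells/mm² and fix after two days.
4. Calculate cells per unit area on and off the lanes for each population. Do not merge them, because the interneurons go on avoiding the lanes and can conceal the striatal shift.

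**If the Fc-only surfaces also show a shift.** Suspect a coating artefact, and do not yet credit the preference to EphB1.

**If striatal cells remain scattered at both doses.** Record no preference at those doses. Then stain for Src phosphorylated at tyrosine 418 and compare cells on and off the lanes, to look for a response that position does not reveal.

**If you want to say that the cells stop.** A fixed image cannot distinguish halting from selective adhesion. Compare explants in 5 µg/mL soluble EphB1-Fc with explants in Fc alone, scoring outgrowth by cell type. Soluble EphB1-Fc shortens striatal migration, but that does not settle why the cells collect on lanes.

**If only the heavier coating gives a preference and the controls are even.** Enter "evenly spread at 10/30 µg/mL, accumulates at 50/80 µg/mL", and keep the heavier coating for striatal work.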